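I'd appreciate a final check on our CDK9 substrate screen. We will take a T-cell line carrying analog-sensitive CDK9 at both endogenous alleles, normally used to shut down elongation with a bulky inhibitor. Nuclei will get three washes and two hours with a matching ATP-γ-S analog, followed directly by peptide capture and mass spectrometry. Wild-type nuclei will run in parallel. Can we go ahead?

You are giving an established tool a new task without measuring its yield. Shutting a process down requires only that the inhibitor hit the enzyme. Identifying products also requires sufficient enzyme and unoccupied sites.

A shortage of one or the other probably explains why CDK12 knock-ins can respond to inhibitor yet label poorly. CDK9 may fare better, but if it doesn't, your screen will understate its targets, and the wild-type control won't restore them.

Before scaling up, test whether the knock-in labels well enough for mapping. Look for a strong specific thiophosphate ester signal by blot, and for a known substrate such as SPT5 in a pilot. If either is lacking, express extra tagged CDK9-AS in the same line, verify the higher level and co-precipitation of cyclin T, and repeat the blot, which should show a clear gain before you continue.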